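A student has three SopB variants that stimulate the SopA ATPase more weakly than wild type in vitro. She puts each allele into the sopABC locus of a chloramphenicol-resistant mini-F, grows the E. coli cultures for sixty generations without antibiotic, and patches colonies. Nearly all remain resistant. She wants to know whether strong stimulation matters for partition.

**Why does the usual native-locus comparison fall short?** Expressing partition genes beside their centromere can hide substantial defects, even with a constitutive promoter.

**What should she add?** She should supply each whole operon from a compatible low-copy vector to a sopC-only plasmid lacking killing systems. After tuning expression until wild type fully stabilizes it, she measures loss, selecting only for the supply vector.

**How should she interpret both layouts?** Her original assay shows what the natural system tolerates. The new one ranks alleles, potentially turning slight differences into hundreds-fold ones, without estimating natural loss.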